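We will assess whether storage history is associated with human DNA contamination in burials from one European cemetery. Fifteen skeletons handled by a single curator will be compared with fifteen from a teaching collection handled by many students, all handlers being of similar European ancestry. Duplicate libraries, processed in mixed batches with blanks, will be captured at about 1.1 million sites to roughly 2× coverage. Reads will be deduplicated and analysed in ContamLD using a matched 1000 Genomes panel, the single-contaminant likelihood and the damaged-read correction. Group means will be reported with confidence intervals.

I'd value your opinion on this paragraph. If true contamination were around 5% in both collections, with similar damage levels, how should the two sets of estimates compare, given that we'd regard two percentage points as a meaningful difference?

The main question is whether the number of handlers could alter the estimate even when the amount of contamination is the same. ContamLD measures how often reads at linked sites break the allele associations expected from the reference panel. The single-contaminant likelihood assumes that two contaminant reads retain some correlation because they come from one person. With many students, they will usually come from different people, which could look like extra contamination in the teaching collection.

The size of this effect follows from the pair frequencies. At 5% contamination, 90.25% of read pairs are wholly endogenous, 9.5% contain one contaminant read, and only 0.25% contain two. The mixed pairs supply nearly all the signal, and they are uncorrelated however many people contributed. Even if every doubly contaminant pair were mistaken for a mixed pair, the signal would rise from 9.5% to 9.75%, shifting the estimate from 5% to roughly 5.1%. That is more than tenfold short of the two-point threshold.

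A second concern is the damaged-read correction, which treats damaged reads as endogenous. If old handling DNA had itself become deaminated, the correction would subtract some real contamination. To create a two-point gap, however, damaged reads in one collection would need to carry about two points more contamination than those in the other. That would require contaminant damage approaching half the endogenous rate, which is unlikely for recent handling of ancient bone. The shared cemetery and similar handler ancestry also make any residual panel mismatch much the same in both groups.

The two sets of estimates should therefore agree closely, both near 5%, with any upward shift from multiple handlers being roughly a tenth of a percentage point and probably lost in sampling noise. The paragraph is sound as written, and the single-contaminant likelihood is adequate for this comparison.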